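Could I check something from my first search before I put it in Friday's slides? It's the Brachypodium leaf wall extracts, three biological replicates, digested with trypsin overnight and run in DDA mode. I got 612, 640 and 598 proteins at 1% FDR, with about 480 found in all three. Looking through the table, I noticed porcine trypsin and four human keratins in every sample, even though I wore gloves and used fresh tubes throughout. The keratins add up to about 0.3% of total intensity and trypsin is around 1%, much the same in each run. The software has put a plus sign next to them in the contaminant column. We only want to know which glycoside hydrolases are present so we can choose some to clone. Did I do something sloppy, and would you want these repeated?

You did nothing sloppy, and I wouldn't repeat these. The porcine trypsin is the enzyme you added, which digests itself a little, and keratins turn up in almost every run, even with gloves. Around 1% and 0.3%, steady across samples, are low, ordinary levels. The plus sign just means they matched the software's list of common contaminants.

Filter out those rows, along with any reverse hits or entries only identified by site, and check that your slide counts exclude them. About 480 shared proteins out of roughly 600 per replicate is good agreement for DDA.

For cloning, start with glycoside hydrolases found in all three replicates with at least two unique peptides and a predicted signal peptide. Before ordering primers, check whether the protein group contains several close paralogs, so that you clone the gene your peptides actually support.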